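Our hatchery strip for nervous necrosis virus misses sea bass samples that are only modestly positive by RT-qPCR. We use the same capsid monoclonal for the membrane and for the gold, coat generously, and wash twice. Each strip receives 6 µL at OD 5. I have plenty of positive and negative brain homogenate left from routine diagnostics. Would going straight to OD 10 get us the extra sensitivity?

The detail that matters is that one monoclonal does both jobs. Your conjugate gets to the capsid first and may cover its capture sites, despite washing and repeated epitopes. Doubling it could make the line fainter.

Start by finding the least antibody that keeps OD 1 gold at an A540/A620 of about 3 after salt challenge. Prepare blocked, washed batches at 0.5, 1, 1.5 and 2 times that loading, adding levels to bracket your current coating, and check the spectra for aggregation.

Then run every batch at OD 0.5, 1, 2, 4, 6 and 8, holding the volume at 6 µL. Use negative and positive homogenates, including a weak one, at least in duplicate. Adopt the stable combination with the strongest line and clean negatives, and explore further if it lies at an extreme.

Experience is limited and differs among labs. Some assays favor OD 0.5, and others improve until background caps them at OD 4–6. Verify any gain against your present strip using replicated serial dilutions.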